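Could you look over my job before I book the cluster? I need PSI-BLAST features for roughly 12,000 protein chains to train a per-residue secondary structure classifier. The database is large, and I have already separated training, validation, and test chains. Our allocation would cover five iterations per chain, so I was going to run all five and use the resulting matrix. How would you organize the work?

Stop at two iterations and keep the matrix from each. Extra iterations reach remote homologs, whose local conformations may disagree with your query's, so a fifth-round matrix could leave you two or three points worse off for more computing.

1. Submit full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and an `-out_ascii_pssm` filename. Permit thousands of hits.
2. Try a handful of chains before launching everything, and verify that both matrices are saved. Duplicate the first when a search converges early.
3. Place the two log-odds blocks beside the one-hot encoding, untransformed. Substituting percentages can hurt noticeably, whereas a sigmoid probably hurts only a little.
4. Spend some spare allocation checking this advice, because labs disagree on the benefit. On a subset, generate later rounds too, and compare single-round models with the paired input on validation data. Repeat across seeds and bootstrap by chain.
5. Score the test set once, after confirming that it is below 25% identity to both other sets.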